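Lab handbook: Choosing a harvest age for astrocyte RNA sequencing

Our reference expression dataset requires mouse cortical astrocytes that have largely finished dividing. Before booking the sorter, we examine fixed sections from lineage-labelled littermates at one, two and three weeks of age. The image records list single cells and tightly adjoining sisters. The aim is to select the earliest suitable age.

Adjoining sisters remain common after division subsides, because sisters also separate less as cortex matures. Expect about one labelled astrocyte in five to be paired even at three weeks.

1. Stain each age for Ki67, because this detects cycling cells.
2. Choose the earliest age with an acceptably low Ki67-positive percentage of labelled astrocytes. Waiting for pairs to disappear would delay harvest needlessly.
3. Record pairing only as arrangement, and compare it with Ki67 in your line, since the expected fraction rests on limited evidence.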